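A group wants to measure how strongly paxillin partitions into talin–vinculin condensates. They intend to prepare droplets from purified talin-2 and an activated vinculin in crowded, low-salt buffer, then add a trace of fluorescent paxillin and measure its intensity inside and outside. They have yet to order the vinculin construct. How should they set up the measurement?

Which vinculin should they order?
They need full-length N773A/E775A/K944Q/R945Q/K1061Q. Partitioning requires droplets, which form here when both of vinculin's head–tail contacts are disrupted.

Would something simpler do?
Wild type and the D1 fragment give no droplets. N773A/E775A targets only one contact and will probably leave nothing to measure.

What comes before adding paxillin?
They should confirm droplets after an hour at room temperature, with none in salt-matched controls using wild type or the five-mutation protein plus A50I. Then they can add paxillin and divide its background-corrected inside intensity by the outside value.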